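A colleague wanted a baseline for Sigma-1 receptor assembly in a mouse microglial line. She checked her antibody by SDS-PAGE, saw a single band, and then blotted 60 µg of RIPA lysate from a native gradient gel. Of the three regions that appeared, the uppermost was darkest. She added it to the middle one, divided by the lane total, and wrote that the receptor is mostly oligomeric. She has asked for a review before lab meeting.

Run knockout microglial lysate beside wild-type on the native gel, and keep only the regions that vanish. Her darkest band is probably background and could account for her whole conclusion, since specificity on SDS-PAGE need not carry over to native gels. Expect it to weaken at 25 µg, although only the knockout can settle the matter in this line.

She should then confirm that an antagonist (2 µM BD-1047, three hours on intact cells) moves signal from the lower protomer region into the middle oligomer region. If the controls agree, her baseline is middle/(middle + lower).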